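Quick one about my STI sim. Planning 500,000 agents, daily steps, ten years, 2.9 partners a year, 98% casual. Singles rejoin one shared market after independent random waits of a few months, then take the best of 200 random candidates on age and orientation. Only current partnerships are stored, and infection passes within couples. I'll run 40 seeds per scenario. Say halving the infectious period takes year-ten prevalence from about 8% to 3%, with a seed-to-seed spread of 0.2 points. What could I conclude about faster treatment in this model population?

My first thought is that storing only current partnerships leaves nothing to stop former partners from pairing again. If best-match selection kept reuniting them, infection would be trapped in small groups, and 2.9 partnerships would mean far fewer distinct partners. That would have to happen in a sizeable share of pairings to matter. Here, roughly 4,000 agents seek a partner each day, and independent waits of months give two exes only about a 1% chance of returning on the same day. The ex must then be among the 200 candidates and beat the rest. If singles accumulate in the market, overlap is likelier, but the pool is correspondingly larger. Either way, I expect reunions to be well below 1% of pairings, so I can dismiss this.

I also wonder whether year ten represents a settled state. In a fairly homogeneous model with reinfection, 8% prevalence suggests transmission only modestly above threshold, and halving the infectious period could push it below. The 3% might therefore be a point on a continuing decline, or reflect persistence in particular age or orientation groups. The trajectories, split by group, will show which. This affects any claim about a new endemic level, but the year-ten comparison holds in both cases.

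I would conclude that, in this model population, treatment that halves the infectious period lowers year-ten prevalence by about five percentage points, or roughly 60%. Taking 0.2 points as the standard deviation across seeds, 40 runs per scenario give a 95% simulation interval of about ±0.1 points on that difference. You can report it as a clear effect of faster treatment under your partnership rules, transmission parameters and starting conditions.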